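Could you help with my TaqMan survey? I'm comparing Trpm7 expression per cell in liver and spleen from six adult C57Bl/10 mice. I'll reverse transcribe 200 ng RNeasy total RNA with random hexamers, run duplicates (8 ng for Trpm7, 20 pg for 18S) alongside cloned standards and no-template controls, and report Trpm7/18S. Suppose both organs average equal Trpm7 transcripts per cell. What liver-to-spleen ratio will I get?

Trpm7/18S measures transcripts per ribosome, so it tracks expression per cell only if both organs have similar ribosome numbers per cell. Liver is dominated by large, often polyploid hepatocytes, and averages roughly 15 to 30 pg of RNA per cell. Spleen consists mostly of small resting lymphocytes and averages roughly 2 to 5 pg per nucleated cell. An 8 ng input therefore represents around 400 liver cells but 2,500 spleen cells. Since 18S makes up a similar fraction of total RNA in both, its signal will look reassuringly constant while concealing this difference.

Saturation of the 18S assay is a lesser concern. A 20 pg input contains roughly five million copies, within a normal standard curve, and the 400-fold input difference cancels between organs.

With equal Trpm7 transcripts per cell, the liver-to-spleen ratio should be well below one, roughly 0.1 to 0.3, falsely suggesting severalfold lower expression per liver cell. Cloned standards cannot correct this. A per-cell comparison requires adding an RNA spike before extraction to track recovery, and relating transcript copies to cell numbers in the same amount of tissue. DNA content can provide those numbers if corrected for hepatocyte ploidy and binucleation.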